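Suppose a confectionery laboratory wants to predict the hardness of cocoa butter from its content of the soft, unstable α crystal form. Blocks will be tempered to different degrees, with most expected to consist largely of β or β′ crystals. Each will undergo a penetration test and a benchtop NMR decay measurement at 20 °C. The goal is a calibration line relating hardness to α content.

Crystal forms contribute overlapping decays, so the α estimate depends on how β/β′ is modelled. In β/β′-rich cocoa butter, a three-term fit with one fixed sinc falsely calls about a fifth of the signal α, distorting the calibration.

Record the free induction decay plus CPMG echoes. Fit non-negative amplitudes over restricted distributions: Gaussians (11–13 µs) for α, damped sincs (0.145–0.190 µs⁻¹) plus exponentials (17–45 µs) for β/β′, and slower exponentials for semisolid and liquid. This removes most false α, though evidence covers one butter and instrument. Regress hardness on these semi-quantitative fractions, and confirm the endpoints by diffraction.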